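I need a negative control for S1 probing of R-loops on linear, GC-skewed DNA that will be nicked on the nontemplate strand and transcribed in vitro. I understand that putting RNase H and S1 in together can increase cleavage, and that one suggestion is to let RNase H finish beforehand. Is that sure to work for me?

No, although it is the first thing to try if cleavage turns out to need both enzymes at once. On nicked SNRPN DNA, simultaneous digestion takes the protective RNA off the template and S1 cuts it, producing a band that ends at the nick and a smear. Waiting might help if that break depends on S1 destroying the flap before it can reanneal. However, forks persist after RNase H alone, and the best bet is that they are self-paired flaps, which could keep the template exposed despite the wait.

Begin with nicked and unnicked samples, transcribed and untranscribed, under no enzyme, single enzymes and both. Use a dose of S1 that leaves the untranscribed, nicked sample almost uncut. Then compare simultaneous addition with S1 added at several times after RNase H, confirming hybrid removal by loss of the S9.6 supershift.

Adopt the sequential control only if cutting drops to background. Otherwise, use nicked, untranscribed DNA as your baseline and treat RNase H solely as a way to remove RNA.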